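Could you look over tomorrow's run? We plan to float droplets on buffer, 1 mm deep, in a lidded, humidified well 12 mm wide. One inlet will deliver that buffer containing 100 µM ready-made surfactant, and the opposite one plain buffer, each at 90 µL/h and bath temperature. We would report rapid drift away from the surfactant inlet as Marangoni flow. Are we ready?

Draughts and evaporation are the usual objections, but your humidified lid deals with those.

You are also delivering the active ingredient in a stream, and a delivery can earn its cargo undeserved credit if it has some force of its own. Molar acid and base feeds do: in a layer this deep, they can drive paired vortices without any surfactant forming, possibly through buoyancy.

That requires feeds that differ substantially from the bath. Yours are the bath's own buffer at the same temperature, with a trace of surfactant, so there is no appreciable density contrast, salt gradient or heat of reaction. Pumping contributes only about 2 µm/s. Run it as planned, and report much faster drift away from the surfactant inlet as Marangoni flow.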